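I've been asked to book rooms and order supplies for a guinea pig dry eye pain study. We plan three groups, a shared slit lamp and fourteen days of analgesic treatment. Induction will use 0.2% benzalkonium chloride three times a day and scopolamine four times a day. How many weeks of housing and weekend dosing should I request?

My total depends on when the animals become fit to test, and that depends on a developing injury. Such processes needn't move in one direction. An early stage can look like the reverse of the final one.

This model does that. Near day 10 there is ulceration and almost no touch response, probably reflecting acute damage. Hypersensitivity follows by day 21 without any dose change. If I allowed a mouse-style week plus fourteen days, our booking would expire just as the pain phenotype was established.

So I'll request five weeks after acclimatization, plus spare days for animals that need retesting. I'll arrange veterinary cover for the ulcers and reserve the slit lamp for a day 21 baseline, when we'll confirm healing and hypersensitivity against saline controls. Treatment takes days 22–35. Both inducing agents continue throughout, so supplies and weekend staffing must cover all 35 days.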